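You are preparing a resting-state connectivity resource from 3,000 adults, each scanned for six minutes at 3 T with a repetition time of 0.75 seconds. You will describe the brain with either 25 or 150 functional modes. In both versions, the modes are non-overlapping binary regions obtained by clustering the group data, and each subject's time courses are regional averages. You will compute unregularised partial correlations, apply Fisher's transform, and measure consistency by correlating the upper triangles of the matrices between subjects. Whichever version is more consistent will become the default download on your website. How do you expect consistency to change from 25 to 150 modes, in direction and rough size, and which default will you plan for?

Six minutes at 0.75 seconds gives 480 volumes. Haemodynamic autocorrelation reduces these to perhaps 150 to 300 effectively independent samples, depending on filtering. Each partial correlation conditions on 23 other regions in the coarse version and 148 in the fine one. The matrices should ordinarily remain invertible, but the sampling error in Fisher's z rises from about 0.06 or 0.07 to around 0.08 or 0.10.

Consistency also depends on the signal. The correlation between two subjects is approximately the variance across edges of the shared pattern, divided by that variance plus individual and sampling variance. With 25 regions, a sizeable fraction of the 300 edges carry strong direct relationships, and a shared standard deviation near 0.12 is plausible. With 150 regions, dependence is divided among many neighbours and most of the 11,175 edges lie near zero, giving a spread nearer 0.04.

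Taking individual variation as 0.05 and sampling error as 0.07, the coarse version gives 0.0144 divided by 0.0218, or about 0.65. Taking 0.025 and 0.08 for the fine version gives 0.0016 divided by 0.0086, or about 0.2. These inputs are estimates, but weaker edges and greater noise push in the same direction.

Little is available to reverse this. Finer regions may be more homogeneous, but they average fewer voxels and are more sensitive to misalignment. Having more edges stabilises the consistency estimate without raising it. Likewise, 3,000 participants sharpen the group mean without improving any individual's matrix. Because the regions are fixed and disjoint, there is no subject-level spatial fitting or overlap between modes to complicate the comparison, and Fisher's transform barely changes small coefficients.

Plan for 25 modes as the default. Expect between-subject consistency to fall by about two thirds, from roughly 0.65 at 25 modes to roughly 0.2 at 150. The direction is close to certain, while either value could be off by 0.1 or somewhat more.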